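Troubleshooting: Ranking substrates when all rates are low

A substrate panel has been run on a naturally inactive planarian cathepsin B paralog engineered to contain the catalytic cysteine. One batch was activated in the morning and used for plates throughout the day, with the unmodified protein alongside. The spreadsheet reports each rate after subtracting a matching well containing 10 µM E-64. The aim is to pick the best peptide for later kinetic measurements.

The E-64 subtraction assumes that this repaired paralog is fully inhibitable. It may instead resist E-64, and even escape probe labeling, so the subtraction can erase genuine activity. Rapid self-digestion may also penalize peptides tested later.

Activate a fresh aliquot briefly for each plate, choosing the duration from an early time course, and read immediately. Rank blank-subtracted initial slopes without the E-64 correction. Count cleavage as genuine when it reproducibly grows with processing and enzyme concentration while mock activation and the matched parent, verified by gel as processed and surviving, remain at background.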